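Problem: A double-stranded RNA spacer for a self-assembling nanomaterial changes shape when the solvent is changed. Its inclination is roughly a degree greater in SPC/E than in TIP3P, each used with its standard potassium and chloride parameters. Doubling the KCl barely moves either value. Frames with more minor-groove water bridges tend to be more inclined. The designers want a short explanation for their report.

A report crediting the water bridges would probably name the wrong main cause. The potassium model changed too, and the SPC/E version tends to bind more at phosphates and in the major groove. Doubling the salt does not exclude this. Inclination plateaus once about two-thirds of the RNA charge is compensated, but the plateau still depends on ion parameters. The bridge correlation cannot distinguish the causes either.

Add two diagnostic runs, SPC/E with TIP3P's ions and TIP3P with SPC/E's ions, preserving box size and ion numbers. Measure inclination after dropping two pairs per end, and avoid end-to-end length, which fraying distorts.

For each water, calculate how much inclination rises on going from TIP3P's ions to SPC/E's. Average the two rises to obtain the ion share, then subtract that from the original gap for the water share. Report an interaction if the rises differ beyond replicate noise.

Count cations within the nearest-RNA-atom distance minima, around 3.5 and 6.3 Å, and see whether binding moves with inclination. The supporting evidence is limited, so until then call ions only the likely cause.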